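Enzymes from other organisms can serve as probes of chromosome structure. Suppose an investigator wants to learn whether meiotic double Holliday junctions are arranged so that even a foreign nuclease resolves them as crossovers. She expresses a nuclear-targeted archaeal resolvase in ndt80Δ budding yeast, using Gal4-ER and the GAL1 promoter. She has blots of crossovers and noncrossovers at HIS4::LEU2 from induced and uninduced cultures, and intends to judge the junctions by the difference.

A probe reports on accumulated junctions only when other sources of product have fallen quiet. During ndt80Δ arrest, double-strand breaks continue, feeding early intermediates that ordinarily mature into noncrossovers. A resolvase probably intercepts some of them. The uninduced culture then overstates the noncrossover background, and subtraction can make random cutting look like a crossover-directing structure.

The essential precaution is to let junctions form normally, halt breakage, and wait before inducing. Keep Sgs1 present, since crossover-designated junctions depend on it for efficient formation.

1. Introduce REC104-FRB and the anchor-away alleles RPL13A-FKBP12, fpr1Δ and tor1-1. Rapamycin will then deplete nuclear Rec104, which breakage requires.
2. Follow synapsis by Zip1 staining. When it is complete in 80–85% of cells, usually at seven hours, divide the culture between 1 µg/mL rapamycin and vehicle.
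3. Allow roughly an hour for breaks to subside, having established the timing beforehand.
4. Take baseline samples, divide each culture between 4 µM β-estradiol and vehicle, and collect through hour twelve.
5. Quantify junctions after psoralen crosslinking and XhoI digestion. Quantify crossovers (CO) and noncrossovers (NCO) as percentages of lane signal after digestion with XhoI and NgoMIV.
6. Require all three species to plateau with rapamycin alone, while NCOs increase in untreated cells. If the plateau is missing, verify depletion and delay induction.
7. For the doubly treated culture, compute (final CO − baseline CO) / (final NCO − baseline NCO).

A result near one argues that the junctions do not force a crossover outcome on this enzyme. Use two-dimensional gels to confirm that interhomolog double junctions predominate and are consumed. Inducing Cdc5 in a parallel mus81Δ strain should show that the assay can detect real CO bias.

Interception of early intermediates remains an inferred mechanism, but comparing the rapamycin and vehicle arms reveals whether continued breakage distorts this enzyme's ratio. One hotspot supports only a distinction between strong bias and little or none.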